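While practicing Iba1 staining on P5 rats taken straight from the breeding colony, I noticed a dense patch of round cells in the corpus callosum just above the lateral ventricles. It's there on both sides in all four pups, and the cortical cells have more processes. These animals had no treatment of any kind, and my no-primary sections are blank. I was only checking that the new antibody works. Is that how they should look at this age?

Yes, that is normal at P5. You are seeing amoeboid microglia in the developing corpus callosum, a cluster often called the fountain of microglia. Cortical cells are already more branched at this age, and the cluster largely disappears by about the third week. With that bilateral pattern and blank no-primary sections, your antibody appears to be working well. Keep a few spare sections as positive controls for future runs.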